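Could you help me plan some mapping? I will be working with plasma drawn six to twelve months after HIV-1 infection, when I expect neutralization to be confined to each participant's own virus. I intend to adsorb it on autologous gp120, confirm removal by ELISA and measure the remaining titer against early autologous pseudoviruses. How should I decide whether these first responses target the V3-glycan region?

Compare each wild-type pseudovirus with its single and double N332-supersite glycan knockouts, regardless of adsorption, looking for an ID50 fall greater than 2-fold. Use four or more neutralized backgrounds where available, and otherwise confine your conclusion to the strains tested.

Among broad HIV-1 plasmas, some that depend on N332 are barely depleted by gp120. Labs differ on this, and your narrow responses may behave differently, so see whether the knockout effect survives adsorption in yours. Keep V3-glycan on each participant's candidate list until you have the mutant titers.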